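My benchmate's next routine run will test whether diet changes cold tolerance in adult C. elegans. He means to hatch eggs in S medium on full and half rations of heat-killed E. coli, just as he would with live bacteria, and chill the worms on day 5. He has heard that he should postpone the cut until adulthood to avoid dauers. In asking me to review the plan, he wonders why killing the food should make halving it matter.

The cause is unsettled. Heating may destroy nutrients, or heated cells may clump or settle out of reach, in which case supplements might not help. Either way, halving a sufficient heat-killed ration in liquid can drive larvae into dauer, while live food withstands much greater dilution. Although that contrast comes only from lab experience, he shouldn't risk chilling dauers in place of adults. Restricting larvae would require first showing that they mature on half rations. For this run, he should rear everything on his proven full ration, confirm adulthood at roughly 72 hours, then wash and divide the worms between diets.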